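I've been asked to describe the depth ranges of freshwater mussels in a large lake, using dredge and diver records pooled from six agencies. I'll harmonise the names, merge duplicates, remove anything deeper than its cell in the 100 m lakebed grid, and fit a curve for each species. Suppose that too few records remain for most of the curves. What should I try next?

Before asking for more data, I should notice that my pass mark lies exactly where a correct observation belongs. When two imperfect estimates of one quantity are compared, and any excess counts as failure, tiny disagreements can throw out sound measurements.

A mussel's depth and its cell's depth are both estimates of the lakebed. I could therefore be discarding good records and blaming the agencies for thin sampling.

That is only a suspicion for a lake. In pooled marine data, this rule can remove about half of the records with a depth, mostly on the shelf, and leave only about 5% of the survivors classed as benthic. Small mismatches are probably responsible, but results differ between labs, so I need my own count.

I'll return to the unfiltered file and run two checks, reporting each separately. The coarse one will exclude records reported below a meaningful contour but positioned on its shallow side. At sea, that can catch just 0.3%. The fine one, tried first on a random sample, will subtract lakebed depth from sample depth and flag excesses beyond the reported depth accuracy. I'll keep flagged records on file, out of the curves, and tabulate them by agency and station. Small excesses would suggest grid mismatch, and constant ones a metadata problem. Then I'll vary the tolerance to see whether usable numbers return.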